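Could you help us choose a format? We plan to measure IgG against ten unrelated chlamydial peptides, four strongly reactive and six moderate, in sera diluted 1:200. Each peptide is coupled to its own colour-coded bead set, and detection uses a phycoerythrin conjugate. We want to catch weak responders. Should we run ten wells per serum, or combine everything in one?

Combining tests raises the question of whether they must divide something in fixed supply, because the weakest then tends to suffer. The CRISPR enzyme Cas12a, for instance, finds its target more slowly amid unrelated DNA, probably because decoys take up its time.

With peptides, the thing divided is the coated surface. Coated together, they typically give less signal than a serum's best peptide alone, even with antigen in excess, probably because antibodies cannot find matching neighbours for both arms. Moderate peptides suffer most. Labs report differing results, so mixed coatings need checking against separate wells.

Your peptides, however, each have their own beads. Every peptide keeps its density and its identical neighbours, however many other beads share the well. Combine the ten sets, and read each against its usual negative-serum cutoff.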